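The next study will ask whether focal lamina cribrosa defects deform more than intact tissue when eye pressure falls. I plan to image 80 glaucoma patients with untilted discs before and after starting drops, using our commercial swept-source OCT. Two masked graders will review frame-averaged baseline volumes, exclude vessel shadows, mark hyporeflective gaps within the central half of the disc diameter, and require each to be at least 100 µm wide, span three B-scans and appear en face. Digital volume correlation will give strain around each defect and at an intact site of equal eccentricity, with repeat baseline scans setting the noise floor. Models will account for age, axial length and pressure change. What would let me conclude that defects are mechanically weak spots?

Before interpreting strain, I need to be sure that the gaps are defects. Restricting the search to the central half of the disc gives me better visibility, but it also puts me where the central retinal artery and vein pass through the lamina. Excluding shadows does not exclude the vessels themselves. A vascular channel can be dark, exceed 100 µm, span three B-scans and appear en face, so both masked graders could agree on a normal structure.

That mistake could produce exactly the result I expect. Lowering eye pressure changes the load across vessel walls, and a change in venous calibre would deform the surrounding tissue. An intact site at equal eccentricity would not control for this, and repeat baseline scans would capture pulsation but miss the sustained response to treatment. I do not know how many candidates would be vascular, but the location makes it a serious risk.

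Frame averaging suppresses noise but also smooths the texture that volume correlation tracks, and dark regions may yield spurious strain. My repeat scans should reveal that, since they give a noise floor at the same sites. Drops could alter the tear film or pupil, but this should affect both sites similarly. Untilted discs limit geometric artefacts, and pairing within an eye largely handles age, axial length and the size of the pressure fall.

I will have the graders trace the central vessels and their branches through each baseline volume, rejecting any gap that is continuous with them, and choose intact sites at a matching distance from those vessels as well as equal eccentricity. If the remaining defects show excess strain above local noise, growing with the pressure fall, I can conclude that they concentrate deformation. That would support mechanical weakness, although strain alone cannot separate softer tissue from higher local stress.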